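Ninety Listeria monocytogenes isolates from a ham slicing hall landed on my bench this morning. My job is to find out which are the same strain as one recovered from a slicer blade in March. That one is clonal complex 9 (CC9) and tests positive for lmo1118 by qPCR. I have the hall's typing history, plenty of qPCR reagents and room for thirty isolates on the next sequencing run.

I can't dismiss negatives just because the blade isolate amplifies, since its nearest relatives may have lost lmo1118. I'll test them for the hall's other CCs, most frequent first, and set aside only those clearly identified. For that, I'll fix cycle threshold cutoffs just above our early true positives, using known positive and negative isolates at similar DNA amounts. Late signals won't count. Anything unidentified gets its species confirmed and goes on the run, with assorted CC9 positives filling the spare places. Distance across the genome will settle which ones match.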